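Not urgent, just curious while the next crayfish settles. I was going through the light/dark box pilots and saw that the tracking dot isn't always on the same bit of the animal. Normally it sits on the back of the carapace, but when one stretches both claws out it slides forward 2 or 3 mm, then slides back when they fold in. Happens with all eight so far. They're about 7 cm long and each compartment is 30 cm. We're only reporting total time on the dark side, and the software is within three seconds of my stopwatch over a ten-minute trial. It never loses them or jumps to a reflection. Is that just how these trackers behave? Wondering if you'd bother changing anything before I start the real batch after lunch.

Yes, that's normal, and I wouldn't change anything. Most trackers put the dot at the centre of the animal's whole silhouette, so when the claws extend, more of the outline lies in front and the dot moves forward with it.

A shift of 2 or 3 mm can only affect the score when a crayfish is right on the boundary, and your stopwatch check shows that any effect is tiny. Three seconds in ten minutes is half a percent of the trial, about what you could expect from hand timing alone.

Keep the same settings and lighting for the real batch, and save the videos as usual. You're fine to start after lunch.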